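A faint line on a rapid test strip seems to call for more gold-labelled antibody. Yet when one antibody does both capture and detection, adding more can weaken the line, probably by covering the sites needed for capture.

Similarly, when DNA breaks are counted by attaching fluorescent nucleotides, natural nucleotides included as spacers can lower the count. They probably reach the ends faster and leave some tails dark. In both cases, a helpful ingredient seems to take a place that something else needs.

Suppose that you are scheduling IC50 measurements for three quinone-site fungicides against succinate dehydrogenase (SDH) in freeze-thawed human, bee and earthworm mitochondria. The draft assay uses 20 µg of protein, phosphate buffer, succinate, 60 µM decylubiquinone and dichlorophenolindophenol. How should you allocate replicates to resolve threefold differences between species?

Decylubiquinone is the helpful ingredient here, and it takes the fungicide's place on SDH. IC50s will read high, perhaps unequally across species, and replication will preserve the error. Unlike detector antibody, it can be dropped entirely, since the membranes carry their own quinone. Spend your replicates on independent preparations, treating each as follows.

1. Dilute to a common uninhibited SDH activity.
2. Add 10 mM succinate, 1 mM cyanide and 3 µM rotenone, then fungicide. Add no quinone or antimycin.
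3. Start with 50 µM oxidized cytochrome c, read at 550 nm, and subtract the malonate-resistant rate.
4. Repeat each titration with 20 mM glycerol-3-phosphate replacing succinate. If the IC50s are close, report that complex III may contribute.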